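A membrane physicist would naturally assume that bonds between two membranes are immobile if a bleached patch of them never recovers its fluorescence. Yet I read that they move aside intact when water blisters stretch them. Bleaching probes only thermal motion. Behaviour at rest, then, can badly understate what is possible under stress.

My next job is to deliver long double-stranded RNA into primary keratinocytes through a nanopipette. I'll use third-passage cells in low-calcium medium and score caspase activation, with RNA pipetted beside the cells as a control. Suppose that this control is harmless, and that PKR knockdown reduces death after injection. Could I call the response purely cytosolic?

My outside application resembles the bleaching test, since it probes endosomal TLR3 in unstressed cells. Translation arrest by PKR would be the blister. Only the reasoning carries over, but it warns me that I might write off a contributing pathway.

HeLa cells give me grounds for suspicion. There, injected RNA needs the TLR3 adaptor TRIF and endosomal acidification for full, rapid killing, although that route does little until PKR depletes cFLIP, the brake on caspase 8. Keratinocytes may differ in both TLR3 and cFLIP.

I could claim only that PKR contributes. I'll remove TRIF and PKR singly and jointly, and watch injected cells from 3 to 24 hours. I'll also combine cFLIP knockdown with 5 µg/ml external poly I:C, which should kill more than either alone if this brake is hiding the signal.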